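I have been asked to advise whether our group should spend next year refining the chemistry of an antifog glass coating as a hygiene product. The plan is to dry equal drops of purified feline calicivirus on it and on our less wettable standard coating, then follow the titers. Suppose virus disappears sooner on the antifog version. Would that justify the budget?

That alone would not. Drops spread wider on the antifog surface, and on plain glass fewer infectious units per area means shorter survival. I need to photograph footprints and report dose divided by wetted area. Alongside equal drops, I'll run drops with concentration scaled to footprint, timing drying and measuring recovery straight afterward.

If equal density erases the advantage, I'll credit spreading and advise against the chemistry project. If recovery differs, I'll resolve that first. If the advantage holds with equal recovery, I'll recommend funding work to distinguish drying from chemistry.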